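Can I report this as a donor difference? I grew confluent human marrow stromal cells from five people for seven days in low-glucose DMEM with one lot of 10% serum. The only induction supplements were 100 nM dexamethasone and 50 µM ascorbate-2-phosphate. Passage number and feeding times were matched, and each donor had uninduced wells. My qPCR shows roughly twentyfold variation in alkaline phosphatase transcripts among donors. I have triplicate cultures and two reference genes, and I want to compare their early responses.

Most people would normalize to the reference genes and compare each donor with its own uninduced control. That is the right analysis here.

There is a reason to hesitate when osteogenic medium contains β-glycerophosphate. Cells with more alkaline phosphatase release more phosphate from it, and free phosphate then changes osteoblast transcripts. Donors effectively receive different treatments. In that situation, supplying about 3 mM sodium phosphate at pH 7.4 instead gives steadier exposure, although experience across labs is mixed.

Your supplements are just dexamethasone and ascorbate-2-phosphate. The latter can release at most 0.05 mM phosphate, which is small beside the roughly 1 mM already in the medium. There is no large added reservoir for the enzyme to unlock, so proceed normally.

1. Inspect the melt curves, no-template controls and controls without reverse transcriptase. Confirm that amplification efficiencies are similar and close to 100%.
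2. Check that both reference genes are stable across donors and treatment.
3. Average technical replicates. For each culture, subtract the mean reference Ct from the alkaline phosphatase Ct to obtain ΔCt.
4. Within each donor, subtract the mean uninduced ΔCt from the mean induced ΔCt. This is ΔΔCt, and fold induction is 2^(−ΔΔCt).
5. Plot baseline expression as well as fold induction, since a donor can start high and respond only modestly.
6. Do statistics on the ΔCt scale. Triplicate wells describe variation within a cell preparation, while your sample size for conclusions about people is five.
7. Repeat from another thaw to see whether the ordering holds. You can also verify equal exposure with a phosphate assay on spent medium.

A spread of that size is plausible for this gene. Report it as variation among donor preparations in early alkaline phosphatase expression under your stated conditions. You are making no claim about mineral, so you do not need mineral analysis or a new medium.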